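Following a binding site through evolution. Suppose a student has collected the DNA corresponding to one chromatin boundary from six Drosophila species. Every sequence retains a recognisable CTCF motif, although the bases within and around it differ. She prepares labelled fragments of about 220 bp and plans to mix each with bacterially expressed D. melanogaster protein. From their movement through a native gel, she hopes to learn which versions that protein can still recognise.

Her most important decision is how much of the protein to express. The eleven-finger domain is tempting because it reads the motif, yet it can fail on DNA that complete CTCF binds. A shortcoming of the reagent would then look like an evolutionary loss. Whether missing residues or imperfect folding is responsible remains unsettled.

She should therefore use full-length GST-CTCF. Despite its size, roughly 120 kDa, bacteria make it in active form. After confirming that it is intact, she incubates 0.2 µg with each probe for 15 minutes at room temperature, in buffer supplying zinc and poly(dI-dC), and resolves the complexes on a cold 3.5% native polyacrylamide gel. GST alone and an unrelated probe reveal spurious binding.

To claim that recognition has been lost, she must titrate the complete protein and find the fragment unmoved while a known site shifts. Failure with the finger domain leaves the question open. Equally, a shift demonstrates only that the sequence can be bound, and its occupancy in each species requires a separate experiment.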